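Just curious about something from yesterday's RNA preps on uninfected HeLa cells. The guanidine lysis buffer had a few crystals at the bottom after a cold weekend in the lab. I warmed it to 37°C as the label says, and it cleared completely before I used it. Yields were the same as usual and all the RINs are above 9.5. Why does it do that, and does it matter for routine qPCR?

It's just solubility, and it won't affect your qPCR. These buffers contain very concentrated guanidine salts, often around 4 M or more, so they are fairly close to saturation at room temperature. Solubility falls as the buffer cools, and a cold weekend is enough for some salt to crystallise. Warming to 37°C dissolves it again and restores the original composition.

It would only matter if you pipetted from the bottle while the crystals were still there. The liquid would then be weaker than intended, which could make lysis and RNase inactivation less effective. Yours cleared completely, and normal yields with RINs above 9.5 show that it did its job, so use the RNA as usual.

If it happens again, warm it with the cap closed, swirl to mix and let it return to room temperature. A cupboard away from windows and outside walls usually prevents it.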